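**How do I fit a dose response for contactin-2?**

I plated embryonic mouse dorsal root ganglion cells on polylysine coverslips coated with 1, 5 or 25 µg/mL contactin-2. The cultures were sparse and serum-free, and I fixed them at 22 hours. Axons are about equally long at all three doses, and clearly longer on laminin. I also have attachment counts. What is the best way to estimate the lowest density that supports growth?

No fit will extract that threshold from these coverslips. Neurons can extend axons on the underlying surface, probably helped by proteins the culture releases, so contactin-2 could be working unseen. Laminin is strong enough to rise above that baseline. Leaving out polylysine will not cure it, since plain glass supports growth too.

The essential change is a nonadhesive background. Get hexagonal gold nanodot patterns with spacings of 30, 55, 70, 85 and 140 nm, and graft polyethylene glycol (PEG) between the dots. Functionalize the gold with thiol-nitrilotriacetic acid and nickel. Incubate overnight at 4°C with 1 µg/mL ectodomain in PBS, using a membrane-proximal His tag so that it faces outward. Wash five times, 15 minutes each, and plate.

With one protein on each dot, those patterns cover roughly 1,300 down to 60 molecules/µm². Examine attachment and length separately, and add spacings wherever either drops.

Not every lab sees the same background, so run an uncoated coverslip yourself. Also make sure that PEG without ligand holds virtually no cells, and that staining and axons end at the pattern's border.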